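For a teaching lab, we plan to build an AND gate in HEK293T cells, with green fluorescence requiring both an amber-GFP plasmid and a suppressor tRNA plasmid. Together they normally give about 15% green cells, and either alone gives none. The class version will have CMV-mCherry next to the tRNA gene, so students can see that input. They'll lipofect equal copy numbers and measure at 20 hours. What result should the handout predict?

Leak in the off states is the standard worry with a gate, but both of your single inputs are dark.

Look instead at the indicator being attached to one of the components. Two transcription units on a single piece of DNA don't always behave as independent modules, even if they use different polymerases, so adding a way to watch a part can change how well it works. One proposal is that the plasmid goes to an unsuitable place in the nucleus, but this hasn't been proved.

Your indicator is mCherry and your vulnerable part is the tRNA. The off states should stay off, but the on state is likely to be much rarer than 15%. Students who see a bright red dish will probably decide that the gate's logic is faulty.

With a strong Pol II cassette beside a suppressor gene, expect a severalfold fall in green cells, possibly to under 2% by 20 hours. The red fraction can be normal and the occasional green cell fully bright, so a well-chosen microscope field hides the problem. Switching between tandem and convergent orientations is unlikely to fix it.

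I would keep the original tRNA plasmid, check that it has no other Pol II cassette, and premix it with a separate mCherry plasmid in the students' input tube. Rehearse that mixture beside the original and combined versions, using equal copies and promoterless filler. It should come close to the original, but print the green percentage of all live cells that you actually measure at 20 hours.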